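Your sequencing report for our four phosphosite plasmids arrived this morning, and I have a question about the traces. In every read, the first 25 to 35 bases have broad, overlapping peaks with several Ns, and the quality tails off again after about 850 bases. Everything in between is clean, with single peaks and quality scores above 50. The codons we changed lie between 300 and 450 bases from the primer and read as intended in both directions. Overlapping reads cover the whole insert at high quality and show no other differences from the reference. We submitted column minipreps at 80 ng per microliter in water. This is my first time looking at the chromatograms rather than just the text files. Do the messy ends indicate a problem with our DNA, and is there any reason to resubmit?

No, your DNA is fine, and there is no reason to resubmit. Both messy ends are normal features of Sanger sequencing:

- The first 25 to 35 bases come from very short fragments that resolve poorly in the capillary, giving broad peaks and Ns.
- Beyond about 850 bases, the signal weakens and long fragments differing by one base become harder to separate.

A template problem would usually give weak signal, an early stop or double peaks through the middle of the read. Your scores above 50 correspond to an estimated error rate below 1 in 100,000 per base. With the changed codons confirmed in both directions and the whole insert covered, all four inserts are verified and ready to use.

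Trim the low-quality ends before aligning so they don't appear as false mismatches, keep the trace files, and save glycerol stocks of these exact clones. For future submissions, the same prep and concentration will do nicely, with primers at least 50 to 100 bases from anything you need to read.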